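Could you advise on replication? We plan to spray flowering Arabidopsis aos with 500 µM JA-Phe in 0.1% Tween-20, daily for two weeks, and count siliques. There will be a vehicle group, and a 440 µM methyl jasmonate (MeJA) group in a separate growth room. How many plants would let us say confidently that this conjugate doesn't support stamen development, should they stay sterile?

The usual concern is MeJA vapour rescuing the neighbours, but your separate room deals with that.

I'm more interested in the layers between where your compound lands and where it must work. If those stop it, every replicate repeats the same false negative. In viability PCR on Halobacterium, a dye meant to silence dead cells' DNA misses some, probably in part because their protein coat impedes it, and extra tubes can't correct that.

Your anthers sit inside closed buds, which probably admit volatile MeJA more readily than polar conjugates. More plants could just make you surer of a wrong answer.

No number is enough yet, because sprayed JA-Ile, the authentic hormone, itself gives next to no rescue. Spend your first plants on a two-week pilot, with at least six each for vehicle, MeJA and 500 µM JA-Ile. Expect JA-Ile to fail, and allow time to try application inside buds, which is unvalidated. Don't accept whole-flower LC-MS as proof of delivery. Once JA-Ile rescues reproducibly, size the experiment from its response rate and deliver JA-Phe identically.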